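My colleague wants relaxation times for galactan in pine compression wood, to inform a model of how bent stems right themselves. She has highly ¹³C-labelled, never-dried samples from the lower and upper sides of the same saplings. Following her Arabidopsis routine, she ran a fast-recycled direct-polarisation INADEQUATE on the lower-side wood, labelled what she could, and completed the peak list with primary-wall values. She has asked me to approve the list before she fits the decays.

Most people would begin with that experiment, since primary-wall galactan moves freely. Compression-wood galactan is comparatively rigid and disordered even when fresh, so its lines broaden into those of cellulose. INADEQUATE traces only pieces of it, and borrowed shifts could leave her fitting cellulose decays under a galactan label.

She should rebuild the list first:

1. Acquire matching cross-polarisation proton-driven spin diffusion (CP-PDSD) spectra of both samples, mixing for 30 ms so that correlations stay largely within residues.
2. Slice each at galactose C4, using 78.5 ppm for 4-linked units and 69.5 ppm for terminal units.
3. Compute compression slice − k × opposite slice, with the upper side as opposite wood. Set k initially from cellulose at 89 ppm, and keep peaks that stay put as it changes.
4. Require a whole galactose pattern, and verify enrichment by sugar analysis.

These differences give assignments but no amounts, and decays at overlapped positions remain mixed. As the evidence covers only severe compression wood in one young pine species, she should also check that direct polarisation at 2 s reveals no sharp galactan relative to 20 s and CP spectra.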